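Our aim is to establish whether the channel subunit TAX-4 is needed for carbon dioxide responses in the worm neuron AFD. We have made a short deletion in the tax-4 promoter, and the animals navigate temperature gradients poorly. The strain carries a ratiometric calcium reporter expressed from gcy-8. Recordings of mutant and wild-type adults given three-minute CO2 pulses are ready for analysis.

AFD traces are produced by three successive events: an early dip, a late rise, and a removal spike. We will score each against its own baseline and add a tax-4 null, because poor navigation does not prove complete loss of function. For the partner gene tax-2, the promoter allele p694 enhances the late rise, whereas the null ot25 removes it, and neither silences AFD. Our null will therefore decide requirement. Since gcy-8 expression needs tax-4, we will retain and genotype dim animals, lengthen their exposures, and image wild-type controls identically.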